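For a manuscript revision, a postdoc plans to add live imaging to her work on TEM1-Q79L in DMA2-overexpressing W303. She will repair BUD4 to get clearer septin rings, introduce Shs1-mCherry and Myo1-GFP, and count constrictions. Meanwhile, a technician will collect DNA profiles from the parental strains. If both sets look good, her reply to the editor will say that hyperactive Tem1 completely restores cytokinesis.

Both sets are likely to look good, and the sentence would still be wrong for the cells in her movies. The parents have truncated bud4, which allows TEM1-Q79L to restore division fully as measured by cytometry. After repair, most cells lose their septins and constrict, and the strain keeps growing, but that full recovery of division is gone.

The technician should therefore wait for the finished imaging strain. Once its allele is confirmed, it should be run beside repaired wild-type and DMA2-only controls. Arrest the raffinose cultures in G1, add 1% galactose, release 30 minutes later into raffinose and galactose at 30 °C, and track the 1C peak. If the peak stays away, a wall digest will tell her whether the cells are only attached. The parental strains, with and without TEM1-Q79L, remain useful in their own panel to show the difference between alleles.

She should draft the reply around restored septin clearance and constriction in repaired cells, and reserve the claim of fully restored division for the truncated background.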